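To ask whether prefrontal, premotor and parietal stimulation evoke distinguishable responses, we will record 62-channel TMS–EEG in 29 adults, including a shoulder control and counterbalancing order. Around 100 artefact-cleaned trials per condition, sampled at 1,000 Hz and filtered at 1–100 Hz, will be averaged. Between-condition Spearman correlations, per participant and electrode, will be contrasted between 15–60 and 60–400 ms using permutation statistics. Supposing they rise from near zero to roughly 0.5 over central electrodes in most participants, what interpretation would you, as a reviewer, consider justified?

The correlation responds to shared waveform shape, whatever its source. Every stimulation site produces a click and a scalp sensation, which evoke central potentials at around 100–200 ms. Late correlations near 0.5 could therefore arise without any convergence of directly evoked cortical activity. The shoulder condition addresses this possibility.

Unequal windows deserve consideration, since 45 ms of filtered EEG contains few independent samples. However, this mainly makes early estimates noisier. Lengthening a window does not make unrelated signals correlate positively, and length alone is unlikely to produce 0.5 at central electrodes in most participants. Matched 45 ms windows would confirm the timing.

Early correlations near zero could also arise from noise or residual muscle artefact. About 100 cleaned trials normally yield reproducible early responses, so noise alone is unlikely, and split-half correlations within each site would demonstrate that.

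The justified interpretation is that responses are distinguishable by site early on, while later responses share a substantial component that is largely independent of site. That component is probably auditory and somatosensory, especially if it also correlates with the shoulder response. The result would not establish a common network recruited directly by TMS, or exclude some remaining site-specific activity after 60 ms.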